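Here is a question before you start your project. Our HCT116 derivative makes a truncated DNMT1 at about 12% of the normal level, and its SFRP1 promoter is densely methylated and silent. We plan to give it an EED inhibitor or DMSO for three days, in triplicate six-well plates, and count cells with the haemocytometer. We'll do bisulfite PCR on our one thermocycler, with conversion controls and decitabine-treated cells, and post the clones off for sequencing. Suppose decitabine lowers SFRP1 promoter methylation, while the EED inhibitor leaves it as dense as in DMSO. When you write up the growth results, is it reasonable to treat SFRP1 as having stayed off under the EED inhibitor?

Your methylation result should be believable. The conversion controls guard against unconverted cytosines masquerading as methylation, and decitabine shows that the assay can detect a loss. Clone sequencing could miss a small demethylated minority, but would reveal a wholesale change.

The harder issue is whether methylation can stand in for expression under this treatment. Dense promoter methylation predicts silence well in cells whose repressive machinery is intact, and decitabine reactivates genes by removing the very mark you are measuring. An EED inhibitor instead reduces PRC2 activity and H3K27 methylation. Any transcription it releases need not involve a change in DNA methylation, so your clones could look identical whether SFRP1 stayed off or began to be expressed.

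In parental HCT116, you could reasonably expect DNA methylation to hold the gene off despite PRC2 inhibition. Your derivative, though, has only about an eighth of the normal DNMT1, in truncated form. DNMT1 helps recruit repressors as well as maintaining methylation, and Polycomb can take on more of the silencing when that system is weakened. SFRP1 is also a familiar Polycomb target. Its silence at baseline does not tell you which mechanism now holds it off. Three days might be too short for much derepression, but that is a guess, and because SFRP1 antagonizes Wnt signalling, its return could matter to your interpretation of growth.

There is a real risk that SFRP1 is expressed despite unchanged methylation, so I would not describe it as having stayed off on this evidence. Take RNA from the wells you count and run intron-spanning endpoint RT-PCR on your thermocycler, with a housekeeping transcript and the decitabine cells as the positive control. Until then, write only that the promoter remained densely methylated.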